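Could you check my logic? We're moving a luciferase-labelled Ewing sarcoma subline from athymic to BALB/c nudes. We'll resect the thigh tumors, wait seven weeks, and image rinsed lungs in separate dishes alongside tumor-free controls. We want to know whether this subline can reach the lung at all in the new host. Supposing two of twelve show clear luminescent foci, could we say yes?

Stray light from a regrowing thigh tumor is the usual objection, but your lungs will be out of the animal.

More relevant is that a deposit must both exist and grow big enough to see. Tests with a second hurdle lose true cases, much as a neuronal tracing reporter can leave a whole olfactory pathway invisible although its cells are genetically tagged. BALB/c nudes can have dark lungs while more than half carry Ewing micrometastases. Reports vary, so anyone measuring incidence should check their own mice, and score and power on histology.

However, missed deposits mislead only when a conclusion depends on the dark lungs. Yours depends on the bright ones. Whether the other ten are empty or full of tiny lesions, the answer is the same. Image as planned, and if those foci appear, report that the subline can reach the lung in this host.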